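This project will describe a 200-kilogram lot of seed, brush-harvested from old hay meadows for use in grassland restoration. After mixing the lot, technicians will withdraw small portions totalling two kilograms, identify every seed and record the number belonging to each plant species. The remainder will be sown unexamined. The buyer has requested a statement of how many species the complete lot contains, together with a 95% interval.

Only one part in a hundred will be examined, while the statement concerns the entire lot. The interval must therefore be built from the examined counts and that fraction. Fisher's classical species-count variance will not be used, because at full lot size it approaches α ln 2 however little seed was inspected. At this fraction it typically understates the standard error by a factor of about three to five, even when the logseries is correct.

1. We will record the species count s and seed count n. Mass will stand in for area, with a = 2 and A = 200.

2. We will assess logseries fit by a chi-squared test, and check that species found once are about twice as common as species found twice. A clear failure will rule out this extrapolation.

3. We will obtain the diversity parameter α from s = α ln(1 + n/α), define ω = aα/n, and estimate the total as S = α ln(1 + A/ω).

4. Defining U = S − s, x = a/(a + ω) and X = A/(A + ω), we will compute Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). The two terms cover chance variation in undetected species and parameter uncertainty. The reported interval will be S ± 1.96√Var(S).

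5. We will simulate detected richness from Binomial(S, p), where p = ln(1 + a/ω)/ln(1 + A/ω), give each detected species k ≥ 1 seeds with probability proportional to xᵏ/k, and refit many times. The spread should match the calculated standard error, with coverage near 95%. Nonparametric estimators will not serve as a benchmark, since they supply lower bounds.

The statement will be explicitly conditional on thorough mixing and logseries abundances throughout the lot. Other distributions can inflate the estimate badly, to around double for geometric abundances. Field support reaches only to doubling a sample, so any later counts from the lot should be compared with the model's predictions.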